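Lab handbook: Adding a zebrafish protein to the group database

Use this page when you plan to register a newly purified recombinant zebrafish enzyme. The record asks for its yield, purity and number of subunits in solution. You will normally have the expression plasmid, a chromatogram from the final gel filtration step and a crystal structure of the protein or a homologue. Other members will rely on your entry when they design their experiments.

1. Enter the chromatogram's value as an apparent mass, even if it matches the structure. Unreduced FabG from E. coli DE3 passes for its crystal tetramer on a column while existing mainly as hexamer. That is a bacterial example, so the following checks are our starting point for fish proteins.

2. Find the cysteines in your plasmid's coding sequence. One residue can matter: the FabG hexamer needs a disulfide that requires the strain-specific Cys167.

3. Run 10 µg on SDS-PAGE with and without β-mercaptoethanol. A higher band lost on reduction points to linked chains, and means that step 4 needs samples with and without DTT.

4. Always collect native mass spectra across 0.15–40 µM and mass photometry near 100 nM. These weigh separate species and so determine the answer. Use the spectra for anything under about 40 kDa, which photometry misses.

5. Remeasure one minute, 30 minutes and a night after dilution, because assemblies can shift.

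6. Record variant, redox state, buffer and concentration, since each can affect assembly. Fill in the subunit count from the measured masses.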